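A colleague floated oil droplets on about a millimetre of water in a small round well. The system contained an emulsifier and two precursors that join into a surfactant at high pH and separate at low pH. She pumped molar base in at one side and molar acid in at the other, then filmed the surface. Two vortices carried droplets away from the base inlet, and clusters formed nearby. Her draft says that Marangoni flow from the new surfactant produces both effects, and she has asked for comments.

The draft needs controls, because such feeds can produce paired vortices without making any surfactant. Molar solutions differ in density by tens of kg/m³. The resulting surface speed is roughly Δρgh³/(48μL), for density difference Δρ, gravity g, depth h, viscosity μ and width L. That can approach 1 mm/s in a well about a centimetre across. Flow away from the base therefore does not identify its cause.

She should keep both feeds running at the same rate and depth, and leave out each precursor in turn. Every film needs two separate scores: circulation, from about two minutes of particle image velocimetry, and clustering, from where droplets gather and disperse. Anything that survives both omissions does not require the product. If vortices remain while clusters vanish, she can credit the surfactant with clustering, and compare speeds to see whether it also adds to the flow.

Buoyancy would still be unproven, since heat, salt gradients and emulsifier remain. She can test it by matching the densities of the feeds and bath with a barely surface-active additive, which should weaken buoyant flow.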